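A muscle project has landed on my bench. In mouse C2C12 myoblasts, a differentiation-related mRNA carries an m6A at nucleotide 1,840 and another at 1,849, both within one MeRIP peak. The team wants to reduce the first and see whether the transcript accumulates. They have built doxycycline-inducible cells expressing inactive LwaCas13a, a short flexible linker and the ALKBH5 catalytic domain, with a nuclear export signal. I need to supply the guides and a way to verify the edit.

The decision that matters most is where the spacer sits. ALKBH5 favours single-stranded RNA, which would suggest parking the editor next to 1,840. For this construct that risks no editing at all, since a gap of only a few nucleotides can be too much. The long reach reported for full-length ALKBH5 on dCas13b is no guide here. I will cover the base, although nobody knows how the enzyme then gets at it.

First, I set 1,840 as position 0. The default window of −14 to +13 is nucleotides 1,826–1,853, and my spacer is its reverse complement. I will check that it is unique in the mouse transcriptome.

Second, I add windows 1,820–1,847 and 1,832–1,859, because the best position within the spacer is unknown. The narrow reach has been mapped at only one human site, so I will test it here with a flanking guide at 1,800–1,827, which I expect to be negative.

Third, I keep the exported editor, as the cytoplasmic form is the one suited to studying YTHDF2-mediated decay.

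Fourth, I induce for about 24 hours and run SELECT, the elongation and ligation qPCR assay. For each sample, ΔCt is the Ct at 1,840 minus the Ct at an unmethylated position on the same mRNA. ΔΔCt is the induced ΔCt minus the uninduced ΔCt, and relative product is 2^(−ΔΔCt). Values above 1 mean less methylation. I will keep the strongest guide, expecting only partial removal. MeRIP would pool the two marks and could understate the change. I must also assay 1,849 separately, because I cannot assume it is spared.

Finally, I measure abundance alongside a non-targeting control and the same guide paired with the inactive H204A fusion. If we add YTHDF2 RIP, the bound guide may block the reader by itself, so only an input-normalised loss greater than that with H204A counts as an effect of demethylation.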